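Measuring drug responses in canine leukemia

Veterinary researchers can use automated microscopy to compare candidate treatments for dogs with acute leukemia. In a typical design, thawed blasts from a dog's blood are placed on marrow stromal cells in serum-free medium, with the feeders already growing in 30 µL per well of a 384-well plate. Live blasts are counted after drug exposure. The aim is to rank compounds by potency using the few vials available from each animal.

Reliable counting requires a flat feeder layer. Human leukemia cells added in fresh serum-free medium can detach stroma into mixed clumps, which defeat segmentation and distort potency estimates. Stroma-only controls remain intact and give no warning. Conditioned medium reduces this problem, although the mechanism is unknown.

Grow separate stromal dishes to about 70% confluence, rinse with PBS, and incubate them in screening medium for three days. Seed the assay feeders in fresh screening medium one day before thawing. On thawing day, centrifuge the dish medium and immediately suspend the blasts in the undiluted supernatant. Gently add 15 µL to the existing 30 µL, making one third conditioned medium. Dose after 24 hours and image 72 hours later. Inspect cocultures at both times, and repeat strongly detached screens.

The evidence is thin, and both canine cells and these volumes are untested extensions. Titrate cell numbers and run several samples in both media. Wherever both layers hold, final viability and potency should agree about as closely as independent repeats.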